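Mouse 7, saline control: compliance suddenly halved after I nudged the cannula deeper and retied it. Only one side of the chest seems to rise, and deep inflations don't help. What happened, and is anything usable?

The cannula has almost certainly slipped into a main bronchus, so you're ventilating one lung. That roughly halves compliance, and deep inflations can't reach the other side.

If the mouse is still on the rig, loosen the tie, withdraw a millimeter or two until the tip is in the mid trachea, and retie. Once both sides rise, give two deep inflations, check for leaks and repeat the baseline. A return to within about 10% of the earlier value confirms the cause. If it stays low, check for a mucus plug, then for a pneumothorax at dissection, which would end the mechanics.

Readings from before the nudge are usable if they passed your normal quality checks. Exclude everything recorded while one side was moving, and don't double those values, because the lungs are unequal in size. Keep later readings, flagged, only if the baseline recovers and no aerosol was delivered to just one lung. Serum should be fine, as should lavage if it isn't bloody and recovery is normal, but flag histology and RNA for uneven ventilation.

For the remaining mice, mark the insertion depth on the cannula so that you can see any movement while tying.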